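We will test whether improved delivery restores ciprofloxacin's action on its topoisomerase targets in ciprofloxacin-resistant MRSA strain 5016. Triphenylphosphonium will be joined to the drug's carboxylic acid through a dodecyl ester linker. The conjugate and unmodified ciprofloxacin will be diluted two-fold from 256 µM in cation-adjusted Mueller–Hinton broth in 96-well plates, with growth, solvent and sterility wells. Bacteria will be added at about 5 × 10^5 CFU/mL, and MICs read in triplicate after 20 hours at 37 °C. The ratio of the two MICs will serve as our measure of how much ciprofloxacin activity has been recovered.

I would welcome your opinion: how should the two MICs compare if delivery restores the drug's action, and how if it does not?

The conjugate will probably have a much lower MIC than ciprofloxacin in either case, so the ratio cannot tell you how much ciprofloxacin activity has been recovered.

The reason is that triphenylphosphonium on a twelve-carbon chain is itself an antibacterial structure. Such lipophilic cations accumulate in bacterial membranes, dissipate the membrane potential and disrupt the bilayer. They typically inhibit staphylococci at roughly low micromolar concentrations, well within your dilution series, and fluoroquinolone resistance mutations in the topoisomerases give no protection. If ciprofloxacin's MIC were 128 µM and the conjugate's 2 µM, for illustration, the entire 64-fold gain could come from membrane damage. Growth, solvent and sterility wells would not reveal this.

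The linkage adds to the doubt. Ciprofloxacin's free carboxylate helps bind the magnesium ion that bridges the drug to gyrase and topoisomerase IV. The intact ester should therefore be a much weaker topoisomerase poison, and substantial action on those targets would probably require hydrolysis inside the cell. Even then, released drug would face any target mutations that strain 5016 carries.

I would add dodecyltriphenylphosphonium and, ideally, a matched conjugate bearing an inactive quinolone analogue, testing each alone and with equimolar free ciprofloxacin. Similar MICs for the active and inactive conjugates would indicate that the carrier accounts for the effect. Measure membrane depolarisation and permeability near the MIC as well.

To establish restored target action, look for a fluoroquinolone-type response, such as trapped topoisomerase–DNA complexes or early SOS induction, at concentrations that leave the membrane intact. Support this by measuring intracellular free ciprofloxacin and comparing isogenic strains with sensitive and resistant topoisomerases. If potency exceeds that of the carrier controls and tracks target engagement, the delivery explanation is supported. As designed, the experiment can show only whether the conjugate is the more potent antibacterial.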